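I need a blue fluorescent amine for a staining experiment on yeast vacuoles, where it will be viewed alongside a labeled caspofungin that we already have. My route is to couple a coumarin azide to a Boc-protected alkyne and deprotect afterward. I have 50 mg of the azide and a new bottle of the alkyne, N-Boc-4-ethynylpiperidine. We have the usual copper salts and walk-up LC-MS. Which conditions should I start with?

Most people would reach for copper sulfate and ascorbate alone, and you should too. That recipe can fail outright when the alkyne is a metal-binding peptide like caspofungin, whose remaining polar groups seem to tie up copper even after the amines are Boc-protected. There I would add 2,2′-bipyridine at the start and confirm its value in a side-by-side test, since reports are few and conflicting. Your piperidine has only a carbamate besides its alkyne and offers no chelating pocket, so the concern does not apply.

Dissolve the azide at about 50 mM in DMF and water (4:1) with 1.2 equivalents of alkyne. Under nitrogen, add 0.1 equivalents of copper sulfate and 0.3 of fresh sodium ascorbate. Stir in the dark at room temperature, and check after two hours for the sum of the reactant masses. When the azide is gone, dilute with water, extract into ethyl acetate and purify on silica. Remove the Boc group with TFA in dichloromethane (1:4) for about an hour, then finish on C18.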